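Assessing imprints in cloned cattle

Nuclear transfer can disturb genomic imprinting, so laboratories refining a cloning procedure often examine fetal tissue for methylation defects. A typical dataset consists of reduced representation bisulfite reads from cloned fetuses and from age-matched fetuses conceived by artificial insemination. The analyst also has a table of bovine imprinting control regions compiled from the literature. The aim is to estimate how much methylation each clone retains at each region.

Tabulated coordinates should be checked against the reads before any averaging. A table may truncate a region or list it as separate pieces, while the library samples DNA in small patches. If the main patch falls in an omitted stretch, simple overlap loses most of the evidence despite ample sequencing.

Display every covered CpG across the locus, including internal gaps and 1–2 kb beyond each end. Imprinted stretches are about 50% methylated in controls and far lower in affected clones. Fuse intervals bridged by this behaviour, and move an edge outward to the last adjoining CpG that shows it reproducibly. Do not widen all regions by a set distance, since ordinary neighbouring DNA dilutes the score.

With the boundaries fixed, average 100 × methylated reads / total reads over all CpGs having at least 20 reads in every fetus. Give values and site counts before and after revision.

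These are working boundaries, and the approach rests on limited mouse evidence. Verify important changes in other animals or with reads assigned to parental alleles.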